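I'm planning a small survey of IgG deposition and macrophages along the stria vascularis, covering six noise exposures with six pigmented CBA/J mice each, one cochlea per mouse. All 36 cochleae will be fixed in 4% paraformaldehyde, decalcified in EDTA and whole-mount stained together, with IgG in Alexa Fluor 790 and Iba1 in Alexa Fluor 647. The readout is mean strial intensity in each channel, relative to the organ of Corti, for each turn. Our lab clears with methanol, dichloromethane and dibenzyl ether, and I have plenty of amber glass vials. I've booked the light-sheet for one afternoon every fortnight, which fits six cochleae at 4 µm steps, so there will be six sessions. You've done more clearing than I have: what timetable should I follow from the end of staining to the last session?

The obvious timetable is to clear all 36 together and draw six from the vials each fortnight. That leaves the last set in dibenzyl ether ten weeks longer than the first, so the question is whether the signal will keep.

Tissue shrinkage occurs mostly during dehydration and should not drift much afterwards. Fluorescence is harder to vouch for, because the readout can drift through either loss of label or gain of background. Amber glass protects against light, but does nothing about reactions between solvent and tissue. Since all the samples can share one staining run without sharing one clearing run, there is little reason to accept ten weeks of that uncertainty.

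This argues for equal, short storage, without identifying what would go wrong or how soon. Those details are purely empirical. Cochleae left in dibenzyl ether beyond one to two weeks develop nonspecific strial fluorescence at 647 nm and, most consistently, at 790 nm. It can outshine true labelling and would mimic the very deposits being surveyed, with no matching rise in the organ of Corti to cancel it. Imaging within a week avoids this.

After the final washes, therefore, store the cochleae uncleared, dark and at 4°C in PBS with 0.02% azide. Retention of staining over that wait is not established, so put one cochlea from each exposure in every session. Begin dehydrating each set three days before its booking, and take it through dichloromethane into dibenzyl ether one day before. Repeat fortnightly through week ten, briefly viewing a spare without primary antibody on the same schedule to confirm that strial background stays low.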